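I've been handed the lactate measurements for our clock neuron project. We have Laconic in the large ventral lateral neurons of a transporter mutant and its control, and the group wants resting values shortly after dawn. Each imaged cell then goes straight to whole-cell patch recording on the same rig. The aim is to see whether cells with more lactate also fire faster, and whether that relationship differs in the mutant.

Do I need living tissue? For a resting genotype comparison alone, a dawn collection could be crowded, and I would consider brief cold paraformaldehyde fixation, validating it first because the evidence comes from mushroom bodies. But these very cells have to fire afterward, so I'll image live as usual.

I'll measure background-corrected YFP/CFP before breaking in, since the pipette solution will dilute cytoplasmic metabolites. Lower ratios mean more lactate. I'll alternate genotypes across mornings, pair each ratio with that cell's firing rate, and account for cells sharing a brain.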